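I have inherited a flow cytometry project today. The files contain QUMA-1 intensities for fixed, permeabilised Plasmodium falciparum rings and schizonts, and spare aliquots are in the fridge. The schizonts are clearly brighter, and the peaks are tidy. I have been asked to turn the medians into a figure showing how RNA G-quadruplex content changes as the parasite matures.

The cytometer sums light from the entire cell, nuclei included, and schizonts contain many more genomes than rings. Although QUMA-1 prefers RNA in human cells, much of its signal in fixed parasites appears to depend on DNA. Replication alone could therefore give me this trend. The evidence is limited and qualitative, so I have no correction factor to apply.

I need new tubes for each stage: buffer alone, DNase at about 0.12 U/µl, RNases A and T1, and a double digest. After an hour at 37°C, I will add 1 µM QUMA-1 and DAPI, keeping an unstained tube too. DAPI will verify digestion, which means I need a DNA-independent marker to gate infected cells.

Within each stage, I will use the medians to calculate (buffer-only − digested)/(buffer-only − unstained) as a rough sensitive fraction. Fluorescence left after double digestion suggests nonspecific binding or unfinished digestion.

Only the component lost with RNase and retained with DNase goes into the figure as candidate RNA quadruplexes. Until then, my axis reads "QUMA-1 fluorescence", with a note that DNA probably contributes substantially.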